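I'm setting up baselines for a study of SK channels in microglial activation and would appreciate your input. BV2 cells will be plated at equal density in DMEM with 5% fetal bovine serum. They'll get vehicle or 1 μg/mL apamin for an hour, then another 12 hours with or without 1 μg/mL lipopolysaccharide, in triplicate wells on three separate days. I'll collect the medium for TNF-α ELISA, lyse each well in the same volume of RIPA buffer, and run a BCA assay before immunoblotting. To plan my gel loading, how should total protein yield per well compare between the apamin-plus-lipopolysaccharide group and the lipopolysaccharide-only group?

BCA measures copper reduction by peptide bonds and certain side chains, so your reading will mostly reflect cell number and size at harvest. Apamin itself could contribute, but each millilitre contains only 1 μg, nearly all of which leaves with the medium, against roughly tens to hundreds of micrograms of cell protein per well. Serum carryover matters more, since your medium contains roughly 2 mg/mL protein and could mask a small difference. Two gentle, cold PBS rinses deal with that.

Could apamin change the amount of cell material? Lipopolysaccharide can alter BV2 growth, adhesion and survival, but both groups receive it. Apamin would have to substantially modify those effects within 13 hours, probably less than one doubling, which is unlikely at about 0.5 μM. It could change TNF-α secretion considerably without moving bulk protein, so you would see similar yields whether or not SK channels contribute to activation.

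Expect essentially the same yield in both groups, within ordinary well-to-well scatter of roughly 10 to 20%. Plan on similar lysate volumes, then use the individual BCA values to load equal protein, for example 20 μg per lane.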